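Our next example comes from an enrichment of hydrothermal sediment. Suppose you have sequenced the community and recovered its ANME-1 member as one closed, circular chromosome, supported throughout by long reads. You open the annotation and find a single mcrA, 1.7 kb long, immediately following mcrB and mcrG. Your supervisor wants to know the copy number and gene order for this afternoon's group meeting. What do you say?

You would usually count annotated genes, which can fail when a contig ends inside one. In fragmented ANME-1 genomes, a lone 1.4 kb mcrA between XerC/XerD-type integrases may be an extra copy, and you must search the raw DNA beyond mcrG for the operon's overlooked remnant. But look at what you have. This chromosome is closed, and its mcrA is full length and in place. There is no contig end to conceal a remnant. So read the annotation as usual, and tell your supervisor there is one copy, arranged as mcrBGA.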